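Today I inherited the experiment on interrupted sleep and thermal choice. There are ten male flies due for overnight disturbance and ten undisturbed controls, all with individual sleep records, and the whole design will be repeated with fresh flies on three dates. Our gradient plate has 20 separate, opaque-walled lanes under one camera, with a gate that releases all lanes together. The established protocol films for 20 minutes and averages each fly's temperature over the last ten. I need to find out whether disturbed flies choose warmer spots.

My first thought is whether anyone has to wait. When single flies take turns on one runway, 20-minute trials build a queue lasting hours. Preference rises through the light period, and waiting flies can sleep off the treatment. There I would take one reading at three minutes, by which time a lone fly has usually settled.

But I have 20 lanes for 20 flies, and they all start together. Everyone is measured at the same hour and after the same recovery interval. Shortening the recording would save 17 minutes per date without fitting in any fly that I need. I'll keep the established protocol.

These are my steps.

1. I'll prepare the lanes with Fluon, establish the 18–30°C gradient, and allow about ten minutes for equilibration. The room should stay near 25°C and 50–65% humidity under steady light.
2. I'll calibrate position against temperature with a contact probe, including the outer lanes in case they differ.
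3. I'll assign the males to lanes at random and write down which sleep record belongs to each lane.
4. I'll end the disturbance just before loading, handle the controls identically, and open the gate at the same point in the light cycle on every date. Prompt loading matters, because a couple of hours of recovery sleep can remove the effect.
5. I'll film for the full 20 minutes, recheck the gradient, and inspect the tracks for flies immobilized at the cold end.
6. I'll average each male's temperature over the final ten minutes, giving one value per fly.

Then I'll estimate the difference between disturbed and control males, with date as a block, and plot each value against that fly's sleep. Any warm shift is likely to be only a degree or two, so I'll report a confidence interval alongside it. The existing booking can stay as it is.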